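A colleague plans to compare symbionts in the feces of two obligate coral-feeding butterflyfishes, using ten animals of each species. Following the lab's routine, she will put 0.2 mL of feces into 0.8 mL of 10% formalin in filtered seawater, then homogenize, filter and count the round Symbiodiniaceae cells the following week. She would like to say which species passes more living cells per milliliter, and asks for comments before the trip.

Trypan blue can tell which Symbiodiniaceae were alive even after they have been preserved in 10% formalin. Those cells retain their golden-brown appearance, whereas cells that died beforehand take on blue. The plan should use this, because its present count pools both kinds, and the species with more cells need not have more living ones.

Her collection routine can stay. After filtering through 120 µm and 20 µm mesh, she should add a five-minute incubation in 0.16% trypan blue and record the two colors separately over eight hemocytometer counts. She also needs healthy and heat-killed symbionts, preserved and stored just as the feces are, for reference.

Her fixative dilutes the feces fivefold, so live density is the chamber's brown-cell concentration × 5 × the stain dilution. Each species mean should include all ten animals, even any with no brown cells.

I recommend going ahead with these additions. She should present the result as estimated cells alive at fixation, and leave claims about growth to work on unfixed feces.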